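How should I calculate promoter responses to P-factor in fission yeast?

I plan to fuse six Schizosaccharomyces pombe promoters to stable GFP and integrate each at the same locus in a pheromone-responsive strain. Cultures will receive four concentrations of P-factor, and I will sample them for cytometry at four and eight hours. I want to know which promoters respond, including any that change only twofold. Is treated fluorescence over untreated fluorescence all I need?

You also need a constitutive reporter, treated exactly like the others. In sensitized Saccharomyces cerevisiae (sst2Δ bar1Δ far1Δ, with extra receptor), alpha-factor raises GFP per cell up to about fourfold even from constitutive promoters. A plain ratio can then exaggerate induction or conceal repression. The likeliest reason is that cells hold more reporter as they change size and shape. Fission yeast also elongates in pheromone, so look for a similar effect, without assuming that the budding yeast figure carries over.

1. Put the same GFP under a constitutive promoter at the same locus. Keep the reporter-free parent as a blank.
2. Grow both alongside your test strains in triplicate, with no P-factor and with your top concentration, and sample at four and eight hours.
3. Record fluorescence and side scatter area (SSC-A) for every cell. Subtract the autofluorescence of the blank that received the same treatment.
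4. Look at the constitutive strain first. If its signal holds steady, your ordinary ratios need no adjustment.
5. If it brightens, try side scatter as a rough stand-in for morphology. Compute N = fluorescence/SSC-A for each cell, summarize each culture the same way, and take N(treated)/N(untreated).
6. Carry the constitutive strain through all four concentrations and both times, since one factor may not fit them all. See whether its adjusted fold change lands near one throughout.
7. If it does not, try dividing each promoter's raw fold change by the constitutive strain's raw fold change from the same condition.

Either adjustment takes it on trust that your six promoters get about the same general lift as the control. A tidy dose response cannot replace these steps, because the budding yeast boost also climbs with dose.

Start with the top-concentration pilot and adjust only if the control rises. In that case report both sets of values, and measure GFP mRNA before calling a twofold change regulation.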